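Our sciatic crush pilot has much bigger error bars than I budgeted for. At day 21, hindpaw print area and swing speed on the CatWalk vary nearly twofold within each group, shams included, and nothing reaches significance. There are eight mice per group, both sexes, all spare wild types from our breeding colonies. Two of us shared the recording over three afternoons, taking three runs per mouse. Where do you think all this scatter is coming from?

Most likely it comes from the mice themselves. The shams vary just as much, so the crush isn't the main source, and spare wild types from different colonies can differ in background, age and size. With both sexes included, weight alone could move print area considerably. Next I'd suspect walking speed, which drives swing speed and is poorly averaged by three runs, followed by differences in camera settings, glass cleanliness or handling between sessions.

Plot the sham values against colony, sex, weight, speed, operator and day. If each mouse's runs agree but mice differ, look to the animals, unless they cluster by session. If its runs disagree, look to speed and run quality. Then express the operated hindpaw as a ratio of the opposite one, which cancels much of this variation and may rescue the pilot.

Day 21 is also late, as mice have often largely recovered from a crush by then. Next time, record at baseline and days 3, 7, 14 and 21, using one background and a narrow age range, balanced by sex. Train for several days, lock the settings, and collect five steady runs with groups mixed across operators. Size the study from that cleaner cohort, and if day 7 shows no clear deficit, check that the crush is complete.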